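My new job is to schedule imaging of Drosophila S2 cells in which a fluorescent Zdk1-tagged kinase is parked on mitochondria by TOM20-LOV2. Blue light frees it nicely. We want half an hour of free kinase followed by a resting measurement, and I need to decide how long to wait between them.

I cannot take the wait from LOV2's reversion time of tens of seconds. This anchor tends to aggregate, so cargo may stay cytosolic despite good release. That evidence comes from GEF-H1 in human cells, so I will pilot our full exposure, checking each cell for aggregates, mitochondrial return and a fall to its bleach-corrected cytosolic baseline. If recapture is complete, the anchor stays. Otherwise I will insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Even then perhaps only half will recover, so I will record at least double, allow about half an hour of darkness and verify each cell.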